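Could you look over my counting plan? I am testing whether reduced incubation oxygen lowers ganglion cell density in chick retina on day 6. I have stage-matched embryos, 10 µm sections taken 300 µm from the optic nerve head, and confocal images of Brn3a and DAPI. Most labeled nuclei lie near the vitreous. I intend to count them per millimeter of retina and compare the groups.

Your plan is sound. Counts at this age become inflated when they rely on neurofilament-M or RA4, which precursors of other retinal neurons also display temporarily. You stained for Brn3a, which identifies ganglion cells within the retina and is absent from the cholinergic amacrine cells beside them, so you can proceed with these images.

Count labeled nuclei blind to treatment, apply identical criteria throughout, and divide by retinal length. Treat each embryo as one replicate. Report the outcome as Brn3a-positive ganglion cell density, since some ganglion cells may lack the marker.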